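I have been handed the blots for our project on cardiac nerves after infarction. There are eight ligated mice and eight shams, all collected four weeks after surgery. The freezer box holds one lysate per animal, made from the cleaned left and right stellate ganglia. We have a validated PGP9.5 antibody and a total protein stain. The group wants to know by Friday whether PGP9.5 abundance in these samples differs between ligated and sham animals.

First I should ask which cells went into the tube. In ventricular homogenate, cardiomyocytes appear to make most of the PGP9.5 (UCHL1), even in healthy mice, and they make more after infarction, so that band cannot measure innervation. These lysates, though, come from stellate ganglia, which lie outside the heart and contain no cardiac muscle. The ordinary blot answers the question. I will load equal protein within the linear range, divide each band by its lane's total protein, and compare the groups relative to the sham mean, using one value per mouse.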